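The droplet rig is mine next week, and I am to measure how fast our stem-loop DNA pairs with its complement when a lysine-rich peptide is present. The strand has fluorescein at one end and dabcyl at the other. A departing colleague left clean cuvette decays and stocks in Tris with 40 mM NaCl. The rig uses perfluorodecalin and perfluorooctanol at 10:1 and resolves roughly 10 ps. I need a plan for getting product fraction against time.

Ordinarily I would keep the inherited buffer for consistency, but good behaviour in a cuvette does not guarantee good behaviour in these droplets. Low salt can warp the hairpin's decay there even if bulk measurements show no salt dependence. More salt is the remedy, although how the interface causes the trouble is unclear.

My priority is therefore fresh buffer for every aqueous syringe: 150 mM NaCl, 0.2 mM MgCl2 and 25 mM Tris at pH 7.5. I will use 1 µM hairpin and no aqueous detergent.

Next I will take paired droplet and cuvette readings of the stem-loop and annealed product, each alone and with peptide. Prediluting the DNA and peptide should prevent aggregates. I can tolerate differences of around 0.03 in amplitude fractions, 10–20% in stem-loop lifetimes and 3% in the product lifetime. I want a joint fit with reduced chi-squared under 1.1.

That comparison has the final say, since 150 mM is known to suit only one combination of hairpin, labels and carrier. A mismatch means climbing in salt in both formats. If they never converge, or I must work at low salt, I will try a more passivating surfactant and start the checks over. I also need to establish that the peptide binds at whichever concentration I choose.

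Before mixing anything on the chip, I will follow equilibrated material down the channel. Its decay should not move.

For the reaction itself, time is distance over measured droplet speed. I will extract product fraction α using F = (1−α)F_start + αF_product, convolved with the instrument response. Both validated references stay fixed, with amplitudes summing to one apiece. I am assuming that the starting conformers exchange much faster than they anneal.

If structured residuals come and go, I will add an intermediate fraction β through F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with one τ throughout. Finally, longer stopped-flow traces will help me tell whether my apparent product is really a bright intermediate.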